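A protein purifier naturally assumes that the tidiest fraction is the best one to test. Yet clean trimers of the synaptic scaffold gephyrin, mixed in buffer with a shortened form of its partner collybistin, give no complex that survives a sizing column. Larger gephyrin assemblies or brain lipids allow one, probably by favouring a contact between gephyrin molecules. Tidying a sample can remove what an interaction relies on.

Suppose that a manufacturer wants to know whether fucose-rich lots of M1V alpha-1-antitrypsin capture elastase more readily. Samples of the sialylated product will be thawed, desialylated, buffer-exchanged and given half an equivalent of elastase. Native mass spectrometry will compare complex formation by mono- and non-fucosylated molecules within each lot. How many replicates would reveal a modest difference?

Replication cannot recover an effect that preparation has removed, and this preparation also swaps the working material for a neater version. The desialylated inhibitor corresponds to the trimers, and its lost sialic acids to the missing lipids. More runs would only narrow the error bars around zero difference, and fucose content would be dismissed as irrelevant.

In M1V, core fucose survives desialylation but its advantage does not, probably because it acts by positioning the glycan's sialylated ends. Unlike lipids, those ends cannot simply be stirred back in, so split each lot before digestion. Begin with three independent experiments on both portions, at equal elastase doses. Wherever peaks resolve, calculate complex over free intensity for each glycoform, and divide the monofucosylated value by the matching non-fucosylated one. Validate digestion afresh for any other variant or protein. For this product, set the final replicate count from the size and scatter of the untreated result.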